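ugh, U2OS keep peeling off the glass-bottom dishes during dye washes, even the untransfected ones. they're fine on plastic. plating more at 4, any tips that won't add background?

Coat the glass with fibronectin, since U2OS grip bare glass much less well than plastic. Cover the well with 10 µg/mL in PBS for 45 to 60 minutes at 37 °C, rinse twice and plate. Start by 3 and you'll be ready. It adds very little background. A thin coat of collagen I at 50 µg/mL also works, while poly-lysine is my last choice because it can bind dye.

The next suspect is the wash, because cold or calcium-free PBS loosens cells quickly. Use warm phenol red-free medium or HBSS with calcium and magnesium. Pipette onto the plastic rim, skip the vacuum and leave a little liquid over the cells, adding an extra wash to compensate.

Density matters too, as confluent cells lift together. Aim for 50 to 70% at labeling, and give them at least overnight, ideally 36 to 48 hours.

To tell these apart, watch a leftover dish through a wash. Poor spreading beforehand points to the surface, rounding up to the buffer, and sheets lifting to shear or crowding. If they only lift after the dye, keep DMSO at or below 0.1%.

Coat one extra dish and stain it without cells to check background. If they still peel, clean the glass with 1 M KOH for 15 minutes and rinse thoroughly before coating.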